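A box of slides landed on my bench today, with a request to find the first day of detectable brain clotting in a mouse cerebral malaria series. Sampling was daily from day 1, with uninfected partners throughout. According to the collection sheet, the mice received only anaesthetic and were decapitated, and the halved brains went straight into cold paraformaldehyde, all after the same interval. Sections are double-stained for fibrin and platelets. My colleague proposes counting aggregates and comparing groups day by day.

Could the earliest clots have been lost before staining? That is a concern when animals are heparinised and flushed, because young coagula are loose and probably leave with the blood, making onset look late. These brains went directly into fixative with their blood inside, and nobody gave heparin. There was no flush to remove anything, and the equally timed controls account for clotting after death.

I will go ahead as proposed: count confirmed aggregates per mouse, compare with the uninfected partners, and report the first day showing an excess.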